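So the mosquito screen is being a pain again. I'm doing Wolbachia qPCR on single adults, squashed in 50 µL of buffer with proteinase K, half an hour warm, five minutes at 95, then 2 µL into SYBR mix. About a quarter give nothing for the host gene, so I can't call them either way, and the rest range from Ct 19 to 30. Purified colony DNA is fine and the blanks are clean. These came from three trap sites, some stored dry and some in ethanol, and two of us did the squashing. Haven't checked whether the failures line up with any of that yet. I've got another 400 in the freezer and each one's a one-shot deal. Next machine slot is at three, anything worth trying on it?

Yes, use the slot for dilutions of your existing lysates, and leave the 400 frozen. My best bet is inhibition, from mosquito material (eye pigment, blood meals) or residual ethanol. Uneven squashing and degraded DNA in dry specimens come next, followed by surviving proteinase K.

1. Before three, sort the failures by storage, site and operator. Ethanol clustering suggests carryover, dry storage suggests degradation, and one operator suggests grinding. If it follows site, check the species, since your host primers may not match them all.
2. Pick eight failures, four late samples and two good ones, covering those groups. Spin them hard for two minutes and run the supernatant neat, 1:5 and 1:20 with the host primers.
3. Run each neat again with colony DNA spiked in to give about Ct 25, alongside that spike in water.
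4. Reheat an aliquot of each failure at 95 °C for ten minutes and run it neat. Include blanks and melt curves, since late SYBR signals may be primer dimer.

If dilution rescues them or the spike is delayed by more than a cycle or two, you have inhibition. Use the smallest dilution that works, adding BSA at about 0.4 µg/µL if needed. If reheating rescues them, lengthen the kill step. If the spike is normal and dilution does nothing, there's too little amplifiable DNA, so regrind and redigest the remains, or try a shorter host amplicon for degraded specimens.

For the rest, let ethanol specimens dry completely, grind consistently with a bead or pestle, and pilot the revised method on a dozen expendable mosquitoes. Column or bead cleanup is the fallback for stubborn lysates. Only call Wolbachia negatives when the host Ct is comfortably early, because a sample at 30 could easily hide a light infection.

Each mosquito gives you one extraction but about twenty reactions, so freeze the leftover lysates. Many of your failures may still be callable.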